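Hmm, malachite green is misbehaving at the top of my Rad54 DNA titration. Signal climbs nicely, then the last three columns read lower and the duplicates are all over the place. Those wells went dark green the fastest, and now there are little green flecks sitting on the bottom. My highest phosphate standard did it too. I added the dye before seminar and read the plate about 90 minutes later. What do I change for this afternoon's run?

Dilute the high samples and read the plate sooner. The flecks are the dye and phosphomolybdate complex, which precipitates with high phosphate and long standing. Your top standard did it too, so the drop comes from the detection step.

1. Dilute the stopped reactions in assay buffer before adding dye. Try fivefold and tenfold for the last three columns, aiming for the middle of your standard curve. Agreement after correcting for dilution tells you that you're in range.
2. Read at a fixed time, usually 15 to 30 minutes after adding dye, or whatever your kit specifies. Look for flecks first, and exclude any wells that have them.
3. Make the standards in matching buffer and use only the linear part. Include a no-enzyme ATP blank at each dilution, since ATP hydrolyzes in the acidic reagent.
4. If the fastest reactions consume more than about 10 to 20% of the ATP, shorten the incubation or use less Rad54 throughout.

Before committing the samples, run just the standards and read at 10, 20 and 30 minutes to find a stable window. If a homemade reagent still precipitates, about 0.01% Tween 20 in the final mixture helps keep the complex dispersed. Rerun the whole titration, since the middle wells may also have read low.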